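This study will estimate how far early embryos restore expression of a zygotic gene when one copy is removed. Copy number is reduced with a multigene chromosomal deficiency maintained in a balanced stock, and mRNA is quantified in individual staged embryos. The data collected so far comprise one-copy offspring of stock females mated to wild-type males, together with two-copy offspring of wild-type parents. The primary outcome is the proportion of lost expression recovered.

The existing groups differ in maternal genotype as well as copy number. Eggs from deficiency heterozygotes can elevate zygotic expression and overstate compensation, so these data will be considered provisional.

Both cross directions will be run concurrently. The primary analysis will use paternally inherited deficiencies, with mothers genetically matched to control mothers. Recovery will equal 2R − 1, where R is mean one-copy over mean two-copy signal. Because the effect's generality is unknown, we will bootstrap embryos for each ratio and their difference. Discordant ratios will both be reported, with conclusions resting on the paternal cross.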